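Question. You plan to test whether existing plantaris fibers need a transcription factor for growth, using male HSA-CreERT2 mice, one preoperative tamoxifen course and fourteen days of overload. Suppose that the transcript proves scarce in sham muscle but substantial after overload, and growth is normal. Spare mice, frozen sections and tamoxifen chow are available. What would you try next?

Model answer. Feeding tamoxifen throughout is tempting, but relies on a promoter staying selective in disturbed tissue, where other cells may acquire the same marker. After spinal injury, for example, the oligodendrocyte antibody CC1 can also label neurons, for unknown reasons.

Overload activates satellite cells, whose differentiating progeny turn on HSA. Chow could delete the gene in them, probably before fusion, producing a growth defect wrongly assigned to existing fibers.

The driver is dependably fiber-specific only during satellite cell quiescence. I would therefore dose on days −18 to −14 only, and measure expression within fibers by in situ hybridization, since fusion imports intact alleles. Substantial re-expression would make normal growth inconclusive. Because findings differ between labs, I would also test sorted myogenic cells, including differentiating ones, for recombination on days 3–7.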